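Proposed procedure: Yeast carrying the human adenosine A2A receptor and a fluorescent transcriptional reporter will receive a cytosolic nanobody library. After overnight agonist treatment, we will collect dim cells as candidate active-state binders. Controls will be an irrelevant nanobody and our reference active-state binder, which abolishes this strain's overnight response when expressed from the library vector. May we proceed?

Comments: Selecting for inhibition by a coexpressed stabilizer can fail when it increases the target's delivery more than it hinders its action. That is probably why active-state nanobodies can enhance angiotensin receptor output twofold to more than tenfold in yeast.

A reversed gate would be called for if delivery won out here. Your reference, however, inhibits with this receptor, vector and timing, so the dim gate rests on the appropriate benchmark. Proceed as drafted.

1. Stimulate the library and controls together.
2. Set the dim cutoff where reference cells are most enriched over irrelevant controls.
3. Collect and retransform candidates.
4. Confirm receptor specificity and active-state preference as usual.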